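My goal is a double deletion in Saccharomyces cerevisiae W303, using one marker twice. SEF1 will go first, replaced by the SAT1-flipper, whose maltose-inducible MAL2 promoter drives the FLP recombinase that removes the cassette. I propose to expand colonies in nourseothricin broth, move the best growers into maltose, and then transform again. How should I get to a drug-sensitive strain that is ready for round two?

Drop the expansion in selective broth. With this flipper at SEF1, W303 grows on nourseothricin plates but only poorly in the corresponding liquid, so you could run short of cells or abandon correct clones before excision even starts.

1. Select and restreak on YPD (yeast extract, peptone, dextrose) agar containing 10 or 75 µg/mL nourseothricin. The untransformed parent must fail at your chosen dose.
2. Confirm the SEF1 replacement by PCR, and retain confirmed clones however they behave in liquid.
3. Inoculate from the plate into 3 mL of drug-free YP-maltose, in which maltose replaces dextrose, and grow overnight at 28 °C.
4. Grow the cells on YP-maltose agar for three days.
5. Streak colonies on YPD with and without 10 µg/mL nourseothricin, and confirm cassette loss in the sensitive ones by PCR.

Whether the second locus will share the broth problem is an open question, so use plates there too, unless a verified clone grows well in broth that stops its parent. Grow the confirmed, excised strain in ordinary drug-free YPD broth and do your second transformation.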